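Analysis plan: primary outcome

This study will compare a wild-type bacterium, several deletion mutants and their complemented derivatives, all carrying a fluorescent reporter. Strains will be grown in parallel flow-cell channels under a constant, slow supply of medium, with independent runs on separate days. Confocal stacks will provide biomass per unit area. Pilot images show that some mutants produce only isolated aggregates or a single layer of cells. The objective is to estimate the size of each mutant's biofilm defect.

Biomass taken directly at the growth flow could make severe defects appear moderate, because unattached cells would be scored as biofilm. The size of this bias is unknown, and replication cannot correct it. The primary outcome will therefore be biomass retained after a flush, relative to wild type.

Flow will be raised stepwise in spare wild-type channels to fix a rate and duration that eliminate drifting cells and stabilise biomass without tearing structures. Every channel will receive this treatment in complete medium at growth temperature, with ml/h and duration recorded. Matched fields will yield a retained fraction, defined as reporter biomass after flushing divided by that before. Once growth flow is restored, SYTO 9 and propidium iodide will be used to assess retained biomass, membrane damage and filamentation.

Interpretation will require an intact wild type, planktonic growth of each mutant in the same medium, and restoration of flush-resistant biofilm by complementation. Only viable, retained aggregates will be classed as biofilm. Because fragile biofilm may also be lost, initial measurements will be reported alongside.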